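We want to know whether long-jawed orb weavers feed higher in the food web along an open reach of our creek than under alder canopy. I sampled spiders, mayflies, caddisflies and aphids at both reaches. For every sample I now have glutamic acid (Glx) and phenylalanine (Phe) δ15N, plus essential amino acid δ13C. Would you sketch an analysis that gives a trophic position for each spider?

Your nitrogen values build up along the food chain. Producers set an initial Glx−Phe difference, each ordinary consumer adds about 7.6‰, and the spider seems to add just 1.9‰. The conventional equation treats that last transfer as a quarter of a step, losing about 0.75 of a level.

First, use the carbon data to estimate each sample's algal protein fraction, f, counting anything derived from alder litter as terrestrial. Then set β = 3.4f − 8.4(1 − f). This matters between reaches, since a 0.1 error in f moves trophic position (TP) by about 0.15.

Next, writing D for δ15N_Glx − δ15N_Phe, run two calculations:

Insect TP = 1 + (D − β) / 7.64

Spider TP = 2 + (D − β − 1.89) / 7.64

Propagate errors in f and the measurements, along with standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

The 1.89 is poorly established for web builders, so see whether yours sit roughly one level above their diet-weighted prey. Revising it would move both reaches equally.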